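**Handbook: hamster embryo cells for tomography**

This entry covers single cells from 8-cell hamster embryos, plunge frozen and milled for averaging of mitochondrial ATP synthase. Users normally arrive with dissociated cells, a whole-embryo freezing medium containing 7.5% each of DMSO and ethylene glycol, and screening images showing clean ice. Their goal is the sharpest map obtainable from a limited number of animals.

1. Titrate the cryoprotectant downward, even when the ice is clean. Excess weakens protein contrast and particle alignment without failing any ice check.
2. Centre the series on 2.33% of each agent. This vitrifies 6/8-cell mouse blastomeres, whereas 1.75% is inadequate. Hamster cells may differ, so include higher and lower doses.
3. Allow 3 minutes at 1.75%, then 3 at the trial dose, to soften osmotic shock.
4. Plunge cells well separated, since crowding hinders vitrification.
5. Adopt the weakest mixture that consistently yields vitreous lamellae, because it preserves the most contrast.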